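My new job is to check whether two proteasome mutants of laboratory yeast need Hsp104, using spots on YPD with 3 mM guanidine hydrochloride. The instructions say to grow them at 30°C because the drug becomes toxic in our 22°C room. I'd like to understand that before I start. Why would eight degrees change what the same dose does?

The effect is clear: on rich agar, this dose inhibits even wild-type laboratory yeast at about 22°C and hardly affects growth at 30°C. The cause is unsettled. Guanidine may inhibit ergosterol synthesis, or cold cells may accumulate more of it. Losing Hsp104 activity doesn't explain it, since normal growth doesn't need that protein. Either way, warmth helps, and weak spots in our room would be poor evidence against my mutants. I'll grow both mutants and wild type at 30°C, comparing each on plates with and without drug.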